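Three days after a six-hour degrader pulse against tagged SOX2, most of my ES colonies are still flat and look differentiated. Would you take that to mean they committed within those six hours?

No, not yet. Six hours of drug can mean a much longer period without SOX2, because degrader lingers after washing and the protein must be remade. SOX2 also supports its own transcription, which can delay recovery further. The cells may well have differentiated, but they could have committed at any point in those three days.

First, measure SOX2 at the end of the pulse and 3, 6, 12, 24 and 48 hours after washout, ideally by immunostaining so you can see mixed populations. Use the lowest effective dose, wash three times in warm medium, and refeed an hour or two later. Put spent recovery medium on untreated tagged cells to check for carryover. Include washed DMSO controls and drug-treated parental cells, since tired LIF, poor density or the tag itself can also flatten colonies.

Then test commitment directly. Give pulses of 2, 6, 12 and 24 hours, allow the same recovery period, and replate equal numbers of live cells at clonal density, in 2i/LIF if these are mouse cells. Count alkaline phosphatase positive colonies about five days later, and stain sister wells for OCT4, NANOG and lineage markers such as CDX2.

If the drug clears promptly but the six-hour group still cannot form undifferentiated colonies, you have good evidence that brief loss triggers lasting exit. If clearance remains doubtful, induce nondegradable SOX2 at washout and see whether it rescues them.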